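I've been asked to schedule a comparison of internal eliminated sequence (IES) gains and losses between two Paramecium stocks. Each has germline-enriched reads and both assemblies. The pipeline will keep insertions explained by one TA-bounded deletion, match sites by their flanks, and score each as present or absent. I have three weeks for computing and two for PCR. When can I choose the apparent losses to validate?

"Absent" here will really mean "did not pass". Whenever a test is modelled on ordinary examples, a real but odd example gets the same score as nothing at all. I remember that many Thetis cells of one subset in young mouse lymph nodes go uncounted because they make too little of the marker used to identify them.

What would be odd to this pipeline? Two IESs separated by a base or a few would be. They align as one insertion, and cutting at the outer TAs removes retained sequence, so both generally get rejected. If one stock has a single IES where the other has a tandem pair, I could report a loss in the stock that actually has more.

I'll therefore reserve the second week for rejected insertions and sites found only through excess read-alignment ends, in both stocks. I'll fit two deletions to each, permitting one-base spacers. Both pieces must be TA-bounded and about 26 bp or longer, and their removal must recreate the somatic sequence exactly. AT-rich DNA invites chance matches, so I'll also need reads spanning the spacer and outer junctions. I can freeze the catalogues and choose PCR targets in week three.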